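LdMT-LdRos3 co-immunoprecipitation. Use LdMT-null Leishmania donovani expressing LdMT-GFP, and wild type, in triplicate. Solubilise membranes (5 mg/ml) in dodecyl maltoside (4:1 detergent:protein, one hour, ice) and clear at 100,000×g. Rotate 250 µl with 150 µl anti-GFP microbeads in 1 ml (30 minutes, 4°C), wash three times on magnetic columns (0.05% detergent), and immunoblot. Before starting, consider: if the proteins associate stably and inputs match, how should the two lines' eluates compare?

The LdMT-GFP eluate should contain both the fusion protein and LdRos3, while the wild-type eluate should contain little or none of either. Wild-type cells have the complex, but their LdMT carries no GFP for the beads to capture, so they measure background binding. In the tagged line, there is no untagged LdMT to compete for LdRos3.

The detergent could undo this in two ways. Too little would leave membrane fragments that carry LdRos3 along as a bystander, or allow aggregates to lodge in the columns from both samples. Here, a 4:1 ratio at 5 mg/ml protein gives about 20 mg/ml, or 2%, dodecyl maltoside, which is ample for solubilisation, and the 100,000×g spin removes remaining fragments. Diluting 250 µl to 1 ml leaves about 0.5%. Even the 0.05% wash is roughly five times the critical micelle concentration of about 0.01%, so the proteins should stay soluble throughout.

Alternatively, detergent could separate the partners. That would require an interaction fragile enough to fail in a mild, non-ionic detergent during a few hours in the cold and three brief washes. A transient contact might be lost this way, but P4-ATPases such as LdMT bind their Cdc50-family subunits through extensive interfaces, and such complexes generally survive dodecyl maltoside. A stable association should persist.

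The expected difference therefore holds. With comparable LdRos3 in the two inputs, all three tagged-line eluates should show LdMT-GFP, running roughly 27 kDa above native LdMT, together with a clear LdRos3 band. The three wild-type eluates should be blank or nearly so at the same exposure.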